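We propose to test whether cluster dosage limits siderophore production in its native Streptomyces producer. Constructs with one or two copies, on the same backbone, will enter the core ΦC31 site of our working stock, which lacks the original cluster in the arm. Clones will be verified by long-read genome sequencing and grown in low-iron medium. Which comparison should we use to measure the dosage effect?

Stray insertions at secondary sites are the obvious concern, but genome sequencing will identify those clones.

I also considered whether an added copy would get credit for its placement. That can happen when the reference cluster stays in the arm, since one copy moved to the core can yield as much as two. Reports are mixed, so such designs need checking against a relocated single copy.

That confusion requires the strains to produce from different locations. Your stock has no native cluster, so both will produce solely from the ΦC31 site. Simply ferment several independent one-copy and two-copy clones together, compare their titer distributions, and report the difference as the dosage effect at that site.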